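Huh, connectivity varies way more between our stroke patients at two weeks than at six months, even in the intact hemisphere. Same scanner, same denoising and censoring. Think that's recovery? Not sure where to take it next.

It could be, but I'd first suspect less usable data at two weeks. Sicker patients move more, so identical censoring leaves fewer frames and noisier estimates. I'd check in this order:

- Compare retained minutes, then trim both visits to equal frame counts in the same patients, ideally at least five minutes. If the gap closes, it was sampling noise. Within each visit, also correlate edges with the proportion of frames retained, since mean motion after censoring can miss bias. Widespread associations warrant revisiting denoising, though they may also reflect stroke severity.
- Map haemodynamic lags, which are common early and can distort correlations, then correct for them or mask badly delayed regions.
- Check drowsiness and sedating medication, and repeat without the affected patients.

If the spread survives and each patient's pattern replicates across halves of the early scan, recovery from diaschisis is plausible. Then test whether movement towards healthy control connectivity tracks clinical improvement, allowing for lesion size and initial severity.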